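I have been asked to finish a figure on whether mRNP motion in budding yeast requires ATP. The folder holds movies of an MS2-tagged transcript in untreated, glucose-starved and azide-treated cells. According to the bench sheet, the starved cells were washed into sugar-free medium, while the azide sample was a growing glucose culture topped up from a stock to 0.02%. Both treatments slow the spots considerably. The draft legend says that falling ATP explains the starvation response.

The azide went straight into the culture, with no wash. That route can produce about double the slowing seen when washed cells get the same dose, probably through deeper acidification. The resemblance to starvation could therefore be coincidental.

I will repeat it alongside cells washed five times in sugar-free medium, using one- to two-minute spins, then given 2% glucose with 0.02% azide for 30 minutes. This should approximate starvation's ATP drop. Untreated, starved and washed-then-refed controls will share the same medium pH.

For each, I need luciferase ATP, calibrated pHluorin readings and cell volume. From one-minute movies at 0.5-second intervals, I will fit the ensemble mean square displacement over ten lags, call the slope K, and report 1 − K(treated)/K(untreated).

If washed azide cells match starvation's ATP but move much faster, the legend fails. I will also match cytosolic pH with sorbate and test shrinkage with 0.4–0.8 M NaCl. The pH explanation is only correlative, and transcripts differ in sensitivity, so I must check it on ours.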